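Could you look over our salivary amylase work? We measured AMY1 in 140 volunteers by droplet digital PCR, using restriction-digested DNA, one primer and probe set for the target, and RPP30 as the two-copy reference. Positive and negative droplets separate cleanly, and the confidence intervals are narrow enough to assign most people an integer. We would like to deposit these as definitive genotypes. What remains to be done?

Depositing them now could record someone with eight copies as a definite seven. Digital PCR counts molecules that amplify, so a copy whose primer site carries a blocking variant leaves its droplets negative. The confidence interval covers counting noise and cannot reveal that loss.

1. Run about two more AMY1-specific assays with non-overlapping binding sites and different reference loci. Include volunteers with excellent droplet plots.
2. Tabulate the signed differences for each person. Investigate any subset that is consistently one lower in a single assay before combining results.
3. Amplify those samples with flanking primers, then clone and sequence. Only about one clone in eight will carry the variant in an eight-copy person, so pick several dozen. Test variant and normal clones under your assay conditions.
4. Estimate q as missed copies divided by total copies. With randomly distributed variants, the undercount risk for N copies is 1 − (1 − q)^N, so high counts are most exposed.

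Until independent assays agree, deposit assay-specific estimates, such as "7 detected, 8 not excluded".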